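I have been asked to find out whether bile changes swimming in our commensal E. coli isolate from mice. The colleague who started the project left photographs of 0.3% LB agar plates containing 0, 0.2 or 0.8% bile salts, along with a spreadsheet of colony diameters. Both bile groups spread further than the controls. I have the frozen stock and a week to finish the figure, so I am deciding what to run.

I should move the bile treatment into broth, then gently wash mid-log treated and untreated cells and put them straight into one batch of plain soft agar. Those inherited diameters are ambiguous because bile salts can weaken 0.3% agar at doses as low as 0.1%, letting unchanged swimmers travel further. Evidence on how much is thin, so I will compare bead sinking in sterile gels.

What if the new halos match? The cells might simply have recovered without bile. I will therefore read the plates early, and rest my swimming claim mainly on videos of cells still in their original broths.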